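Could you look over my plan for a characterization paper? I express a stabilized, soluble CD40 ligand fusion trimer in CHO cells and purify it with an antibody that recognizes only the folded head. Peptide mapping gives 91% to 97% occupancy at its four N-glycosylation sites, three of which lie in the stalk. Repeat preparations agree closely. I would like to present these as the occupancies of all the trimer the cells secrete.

Those numbers describe the molecules your antibody retains. Selecting for a conformation can raise apparent occupancy by around 20 percentage points or more, and the stalk is not protected by its distance from the head. Repeats agree because they undergo the same selection. I would do the following.

1. Make a His-tagged version in at least two independent productions, and halve each harvest.
2. Purify one half as usual. Take the other through nickel resin and then size exclusion to remove monomers and dimers.
3. Confirm the trimer on a native gel, which establishes size but not correct folding.
4. Map both halves identically, dividing each site's glycosylated signal by its glycosylated plus unglycosylated signal.
5. Compare the gap between routes with the spread between productions, site by site.
6. Publish the nickel and size exclusion values for secreted trimer, naming the route on every figure.

The bias has little documentation across proteins, so this comparison is how you learn whether yours is affected. Until then, label your results as antibody-purified and say that overall vacancy may be substantially higher.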